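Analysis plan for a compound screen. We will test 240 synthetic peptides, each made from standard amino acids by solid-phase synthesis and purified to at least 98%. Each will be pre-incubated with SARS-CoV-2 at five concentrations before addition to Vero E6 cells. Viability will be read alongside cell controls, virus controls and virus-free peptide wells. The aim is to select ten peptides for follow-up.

Candidates will be ranked directly by protection. That ranking can mislead with ethanol leaf extracts, where traces of the chlorophyll breakdown product pheophorbide A can explain a whole hit, with results varying among labs. These purified synthetic peptides have no source of chlorophyll, so no pigment measurement or adjustment is needed.

We will calculate protection as (sample − virus control) / (cell control − virus control), using the virus-free wells to exclude doses that are toxic or inflate the signal. We will fit dose-response curves and advance the ten most potent peptides with reproducible protection.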